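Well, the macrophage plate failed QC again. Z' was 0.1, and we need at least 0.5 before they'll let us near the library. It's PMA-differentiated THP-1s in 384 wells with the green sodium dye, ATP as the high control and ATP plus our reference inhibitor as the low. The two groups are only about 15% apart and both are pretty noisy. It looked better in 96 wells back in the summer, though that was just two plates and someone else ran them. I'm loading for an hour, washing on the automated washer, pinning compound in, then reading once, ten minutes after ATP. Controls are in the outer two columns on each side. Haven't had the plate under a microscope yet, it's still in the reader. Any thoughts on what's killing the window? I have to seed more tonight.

My best bet is that the washer is stripping cells, and a single read can't correct for that. Put the plate under the microscope now, comparing edge and centre wells. Bare patches under the pins implicate the washer, while poor cells mainly around the outside suggest evaporation.

For cell loss, raise the aspiration height, dispense slowly against the wall and cut back to two washes, leaving 15 to 20 µL behind. Tonight, seed about 15,000 to 20,000 cells per well with your usual PMA, on poly-D-lysine if you have it. Rest the plates for 30 minutes at room temperature before incubating to even out settling, and seed two for troubleshooting.

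Next is the read itself. Ten minutes may miss the best separation, and sustained P2X7 activation can let dye leak out. Take a baseline, then follow some wells for 15 minutes after ATP and choose the best time using F/F0. That normalisation also removes much of the variation in cell number and loading.

The stimulus may also be weak. Assuming P2X7 is your target, titrate fresh, pH-adjusted ATP from 0.3 to 5 mM in low-magnesium, low-calcium buffer, or try BzATP at around 300 µM. Give the inhibitor 20 to 30 minutes, and compare pinned with hand-pipetted additions. Include buffer-only wells: if ATP barely beats buffer, the response is the problem, but if inhibited wells stay well above buffer, the block is incomplete. Gramicidin at 5 to 10 µM will show whether the dye can give a decent window at all.

Use one plate for those tests. On the other, compare machine and gentle hand washing, with high and low controls alternating across the plate, since yours currently sit where edge effects are worst. If washing still costs you cells, go no-wash with an extracellular quencher.

With a 15% window, Z' of 0.5 needs standard deviations near 1.25% of signal, so you'll almost certainly need a bigger response as well as less noise.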